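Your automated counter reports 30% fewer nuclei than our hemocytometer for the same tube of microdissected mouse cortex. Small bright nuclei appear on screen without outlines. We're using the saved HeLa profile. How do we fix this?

The HeLa profile is almost certainly rejecting your smallest nuclei. It expects whole cells around 15 to 20 µm across, whereas mouse cortical nuclei are roughly 5 to 12 µm, and an object that is visible but has no outline has usually failed a size or brightness gate. The small, bright ones are mostly glial, so the error will also inflate any neuronal fraction you calculate.

Save a copy of the profile for nuclei, and set the minimum diameter to about 3 to 4 µm and the maximum to about 20 µm. Open the upper brightness limit fully, relax circularity to admit elongated endothelial nuclei, and turn off any live/dead filter, since isolated nuclei score as dead. If the instrument has a suitable fluorescence channel, count on DAPI or another DNA stain, because the lower size limit will let debris into a brightfield count.

Reanalyze one image, zooming in as you change each setting. If outlines appear when you lower the minimum size, you have found the cause. If they don't, refocus on the small nuclei, reduce the exposure until they no longer saturate, and adjust the detection sensitivity. If touching nuclei share an outline, increase declustering or dilute to about a million per mL.

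Then compare both methods on three or four preparations, mixing just before each loading because nuclei settle quickly. Count at least 400 nuclei by hand per preparation, and aim for agreement within about 10% with no consistent direction. If everything is outlined but a gap remains, check the dilution factor, including any automatic twofold trypan blue correction.

Should the smallest nuclei prove to be below the instrument's detection limit, use the hemocytometer or flow cytometry with counting beads. Avoid applying a flat correction to earlier results, since the missed share varies with cell composition. You may be able to recover those counts by running the saved images through the new profile.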